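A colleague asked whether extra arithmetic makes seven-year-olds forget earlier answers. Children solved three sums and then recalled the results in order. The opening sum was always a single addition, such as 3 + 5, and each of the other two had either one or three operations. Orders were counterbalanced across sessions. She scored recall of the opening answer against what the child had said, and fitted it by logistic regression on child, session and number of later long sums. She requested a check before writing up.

Such slopes can mislead when delay conditions contain different shares of answers from multi-step sums. Children recall those answers worse, and a fixed mix of lengths tends to give them the shortest waits, masking forgetting. Here, every analyzed answer comes from a single addition in first position, so its own sum's length cannot differ between conditions. There is nothing to adjust for, and her regression is appropriate. She should report the slope and its confidence interval as forgetting due to later arithmetic, covering both time and interference.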